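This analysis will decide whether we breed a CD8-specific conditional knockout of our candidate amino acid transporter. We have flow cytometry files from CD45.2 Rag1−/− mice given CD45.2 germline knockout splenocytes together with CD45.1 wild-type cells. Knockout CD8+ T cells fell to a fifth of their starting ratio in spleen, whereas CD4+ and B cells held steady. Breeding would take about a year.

Breeding will wait for a matched baseline. Congenic background alone can leave CD45.2 CD8+ cells two- to tenfold behind in these hosts while sparing the other lineages, so the existing files cannot justify the cross. Evidence on this bias is limited, and we will measure it ourselves.

We will rerun the transfer alongside wild-type CD45.2 littermate cells facing identical competitors under identical conditions. Each mouse's CD8+ score will be log2 of its final CD45.2/CD45.1 ratio over its starting ratio. We will proceed only if the confidence interval for the knockout-minus-control difference, blocked by experiment, lies below zero.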